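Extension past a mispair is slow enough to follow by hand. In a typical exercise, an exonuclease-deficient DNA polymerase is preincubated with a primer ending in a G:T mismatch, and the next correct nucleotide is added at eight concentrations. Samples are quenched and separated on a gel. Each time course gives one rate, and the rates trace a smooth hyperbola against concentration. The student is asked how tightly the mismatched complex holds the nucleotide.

Report the midpoint as Km, and measure affinity separately. Even when release far outpaces chemistry, the midpoint can exceed the net Kd severalfold to over tenfold, possibly because a second, weakly bound nucleotide speeds incorporation. Evidence comes from one polymerase and one mismatch, so test your own system. Titrate nucleotide into enzyme carrying a fingers-domain fluorophore, with excess dideoxy-terminated DNA, starting far below the midpoint. Compare stopped-flow binding on dideoxy and normal primers, since termination may alter affinity. Then fit binding and product data together, adding nucleotide activation only if simpler schemes fail.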